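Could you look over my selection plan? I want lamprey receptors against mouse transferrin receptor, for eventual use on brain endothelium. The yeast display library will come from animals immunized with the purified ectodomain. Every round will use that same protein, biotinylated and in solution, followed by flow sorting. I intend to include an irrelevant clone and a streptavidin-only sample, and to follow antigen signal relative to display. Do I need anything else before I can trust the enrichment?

Your controls are enough. Extra work is needed when a pool selected on brain microvessel membranes moves on to cell panning, because it can favor extracellular matrix while still beating an irrelevant clone on cells. Your yeast will only meet purified protein in solution, so no matrix or decellularized surface is there to capture them.

Label induced yeast with the ectodomain, wash, and stain for biotin and the display tag. Set gates with your two controls, collect the double-positive yeast, and regrow them. Go ahead with the rounds as planned.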